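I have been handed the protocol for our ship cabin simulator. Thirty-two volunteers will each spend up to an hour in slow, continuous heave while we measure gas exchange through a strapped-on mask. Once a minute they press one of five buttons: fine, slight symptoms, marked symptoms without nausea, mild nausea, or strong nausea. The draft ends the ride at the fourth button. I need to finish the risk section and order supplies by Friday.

Sickness ratings put symptoms in order, but they say nothing about the time between them. Under sustained motion, someone can hold steady for ages, report mild nausea, and retch within half a minute. So our fifth button gives me no dependable margin.

Can I tolerate vomiting? If I keep the draft rule, I should plan on 6–25% per session, and 32 × 0.06 to 32 × 0.25 gives about two to eight people retching or vomiting. Inside a mask, that risks aspiration, so I cannot.

I will stop before nausea. On the Misery Scale that means 5, or 4 when avoidance comes first, so I will adopt that scale and use 4. Volunteers must signal every change immediately, and a flat trend will never earn extra minutes. The lower cutoff is untested, so I still need quick-release masks, bowls and consent wording that mentions vomiting.

My planning range rests on thin evidence from fore-and-aft motion, and heave may differ. I will pilot without masks, keep recording after the cabin stops, and lower the cutoff if needed.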